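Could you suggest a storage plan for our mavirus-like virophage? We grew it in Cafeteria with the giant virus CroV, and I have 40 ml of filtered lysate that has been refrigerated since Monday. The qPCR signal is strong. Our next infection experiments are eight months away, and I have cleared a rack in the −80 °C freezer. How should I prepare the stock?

First, get the virophage to integrate into living cells, because those are what you will freeze. Free particles reportedly lose infectivity on freezing, although supporting measurements are lacking.

Within two weeks of harvest, filter the lysate twice at 0.22 µm to remove CroV. Add several doses to Cafeteria lacking inducible virophages, with no giant virus present. For one week, transfer 1 ml into 20 ml of fresh medium every second day.

Measure polymerase B by qPCR on washed cells, and pick a culture with 0.1–0.3 virophage copies per host genome. Seed several 96-well plates at 0.3 cells per 200 µl well. Screen after a week, then cryopreserve positive clones and the unmodified host by a tested protocol. Keep CroV at 4 °C, renewing it every few months.

To recover particles, infect a thawed, expanded clone with CroV at a multiplicity of infection (MOI) of 0.01–0.1. Filter twice once at least 90% of cells have died. Expect little virophage, so amplify once in unmodified host, with virophage at MOI 0.01 or lower and CroV at 0.1. Rehearse this from one frozen vial now.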